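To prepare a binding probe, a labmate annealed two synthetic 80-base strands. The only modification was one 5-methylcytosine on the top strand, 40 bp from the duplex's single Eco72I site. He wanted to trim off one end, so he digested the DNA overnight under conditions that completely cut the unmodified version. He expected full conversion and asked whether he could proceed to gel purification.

He can proceed, and complete cutting is the right expectation. Eco72I gives partial digestion when one strand is methylated within its recognition site, and that situation calls for calibration with methylated standards. His methyl group lies 40 bp away, leaving the site itself unmethylated on both strands. The unmodified duplex is therefore a suitable guide. He should run the digest beside undigested probe on a native polyacrylamide gel, confirm that the full-length band has disappeared, and recover the fragment that carries the methyl group.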